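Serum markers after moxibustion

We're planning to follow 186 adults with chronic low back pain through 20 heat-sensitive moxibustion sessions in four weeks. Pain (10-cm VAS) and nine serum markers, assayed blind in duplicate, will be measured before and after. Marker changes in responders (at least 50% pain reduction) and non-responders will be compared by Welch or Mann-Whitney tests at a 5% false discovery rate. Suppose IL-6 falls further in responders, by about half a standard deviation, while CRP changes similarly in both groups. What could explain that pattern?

My first question is whether splitting patients at 50% relief could create the pattern. People with 49% and 51% relief are practically alike, so the boundary is somewhat arbitrary. But with reasonably balanced groups, the standard error is roughly 0.15 standard deviations, making the difference over three standard errors and likely to survive correction for nine markers. For a nearby cutoff to erase it, the few patients changing sides would have to carry much of the effect. That seems unlikely, and plotting IL-6 change against continuous pain change would show it.

Next I wonder whether responders simply started with higher IL-6, perhaps because they enrolled during a flare. Pain and IL-6 could then settle together without treatment. This would need a substantial baseline gap, which is plausible in a fluctuating condition and can be examined by adjusting for starting values. It would change the cause of the association without making it false.

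Does CRP contradict the result? IL-6 drives hepatic CRP production, but at low concentrations their changes are only moderately correlated. IL-6 responds to sleep, stress and activity, while CRP varies considerably with adiposity and minor infections. If their changes correlate at roughly 0.3 to 0.5, I'd expect a CRP difference of only about 0.15 to 0.25 standard deviations, easily missed here. A simple lag is less convincing, since CRP's half-life is about 19 hours and the course lasts four weeks.

I'd take the pattern as a real, modest association between pain relief and falling IL-6, with any downstream CRP difference too small to detect. Reduced local inflammatory signalling could ease pain, or less pain could lower IL-6 through better sleep and less stress, or both could reflect natural recovery. Without an untreated or sham group, I couldn't attribute either change to moxibustion or say that IL-6 mediates the relief.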